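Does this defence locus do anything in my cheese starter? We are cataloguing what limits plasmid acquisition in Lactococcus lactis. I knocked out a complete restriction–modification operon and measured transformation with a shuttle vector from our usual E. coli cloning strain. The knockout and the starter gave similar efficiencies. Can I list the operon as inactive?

Matching efficiencies arise either when restriction is weak or when one barrier replaces another. Removing a methyltransferase can release a silenced nuclease that cuts methylated DNA. Whether your Lactococcus does this needs checking.

Knock out only the endonuclease, then divide that strain's efficiency by the starter's, using vector with unprotected sites. Only a ratio tightly around one supports weak restriction.

Also transform your operon knockout with self-derived and starter-derived vector. Suspect a second nuclease if starter-derived DNA performs much worse and resupplying the methyltransferase during growth, unlike empty vector, narrows the gap.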